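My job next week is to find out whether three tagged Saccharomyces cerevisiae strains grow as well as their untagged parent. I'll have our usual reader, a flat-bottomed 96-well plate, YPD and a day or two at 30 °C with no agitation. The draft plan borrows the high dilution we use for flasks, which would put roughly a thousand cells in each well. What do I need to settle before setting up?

A rushed run could have me blaming a tag for a difference that is only well-to-well scatter. A thousand founders sounds safe, with a counting error near 3%, but thinly seeded yeast in unshaken YPD makes discrete microcolonies within a day, and identical wells then trace different curves. Patchy placement of cells is probably why, although the wells might truly differ in biomass. So I can't count on pipetting them up before a read to repair things.

I want the even lawn and closely matching replicates that come with a heavier inoculum. I'll grow all four strains to log phase, measure them in the bench spectrophotometer, and dilute each to OD600 0.01. If a culture reads 0.5, that means 100 µL into 4.9 mL of YPD.

Could I save medium with smaller fills? No, because at the same density they give clumps and noisier curves.

I'm replacing the flask dilution. Each strain gets six wells of 200 µL at 0.01, read half-hourly with the shaker off.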